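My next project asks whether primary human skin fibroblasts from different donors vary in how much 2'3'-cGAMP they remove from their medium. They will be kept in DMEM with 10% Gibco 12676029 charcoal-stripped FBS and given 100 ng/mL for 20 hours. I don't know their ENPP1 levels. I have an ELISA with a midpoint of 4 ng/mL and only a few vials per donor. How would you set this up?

The customary precaution is to withdraw serum or add an ENPP1 inhibitor to protect the cGAMP. The first may starve your fibroblasts needlessly, and the second blocks activity you want to compare. With your serum product, 100 ng/mL lasts the night on ENPP1-negative mouse MC38 cells and is degraded when they express the active enzyme. Persistence isn't established for fibroblasts or for every lot.

Before thawing anything, dose replicate wells of medium alone, half with 10% serum and half without, leaving out inhibitors. Compare their starting concentrations with those after 20 hours at 37 °C. Replace the lot if cGAMP drops only with serum, and troubleshoot your handling and ELISA if it also drops without.

When neither drop exceeds the spread among replicates, run the donors in that serum with no protective additive, taking a baseline sample from each well. Begin baseline and cell-free samples at 1:25, which brings the full dose to your midpoint. Since the fibroblasts are uncharacterized, load their final samples at 1:25, 1:5 and 1:2.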